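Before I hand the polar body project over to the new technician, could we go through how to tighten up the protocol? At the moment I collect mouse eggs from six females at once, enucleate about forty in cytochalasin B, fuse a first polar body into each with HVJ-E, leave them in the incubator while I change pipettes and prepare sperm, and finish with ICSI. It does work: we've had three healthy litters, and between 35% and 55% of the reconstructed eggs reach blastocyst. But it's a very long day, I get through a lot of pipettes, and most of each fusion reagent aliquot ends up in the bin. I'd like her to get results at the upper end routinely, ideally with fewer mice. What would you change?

I'd switch to two small batches on a fixed timetable, starting with three or four females. Your protocol works, and the spread most likely reflects polar body quality and how long each egg waits.

Collect about 13 hours after hCG, because mouse first polar bodies degenerate quickly. Count the round, clear, intact ones first, and enucleate only that many recipients plus a couple of spares. If your design allows, use each egg as both polar body donor and cytoplast, swapping reciprocally between strains. That is probably your biggest saving in mice.

Have her take 10 to 12 eggs at a time through enucleation and transfer, aiming for under 20 minutes in cytochalasin B at about 5 µg/ml. She should wash thoroughly, check fusion at 20 to 30 minutes, and inject each batch at a set interval after fusion. Keep that recovery period, since the chromosomes need to organize on a spindle. Use the interval from your best runs, or start at an hour and compare it with two. If the second batch consistently does worse, stagger the hCG injections and collections.

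Make pipettes the day before, and consider frozen sperm aliquots once you've compared them with fresh. Pipettes usually last longer if rinsed in PVP between eggs and kept out of HVJ-E except for the brief polar body dip. When you next reconstitute the reagent, freeze single-session aliquots of about 2 to 5 µl at minus 80°C. Thaw each once, keep it on ice, and dilute just before use.

For the handover, have her master ICSI alone, then split the same eggs between you for two or three sessions. Keep eight to ten ICSI-only controls per run and log timings, fusion, pronuclei and blastocysts. Poor controls point to eggs, injection or culture, while good controls with poor reconstructions point to the transfer. Leave her photographs of polar bodies you'd accept and reject, as that judgment is the hardest part to write down.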